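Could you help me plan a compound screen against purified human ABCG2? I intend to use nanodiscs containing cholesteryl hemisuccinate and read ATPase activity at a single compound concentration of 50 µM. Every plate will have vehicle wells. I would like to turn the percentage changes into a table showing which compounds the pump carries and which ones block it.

Leave the table entry open for anything that reduces activity. Topotecan is carried by ABCG2 and stimulates it in liposomes at 50 µM, yet that concentration reduces activity in MSP1D1 discs of 4:1 brain polar lipid to cholesteryl hemisuccinate. How far this extends to other drugs or formulations is unsettled.

Begin with two independent reconstitutions of your discs. In each, compare vehicle, the inhibitor Ko143, 50 µM estrone-3-sulfate and a topotecan series that includes 50 µM. This tells you whether topotecan lowers your rate, though it cannot tell you why.

If Ko143 does nothing, troubleshoot the preparation. If it inhibits and both substrates stimulate, use the discs as a first screen and confirm assignments by transport. If topotecan gives a decrease or no change, move classification into liposomes.

There, compare hydrolysis with compound against the same liposomes without it, and follow each compound's own uptake with and without ATP. Validate that assay for each compound, and never exclude transport on missing uptake alone. Enter those with ATP-dependent uptake as carried.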